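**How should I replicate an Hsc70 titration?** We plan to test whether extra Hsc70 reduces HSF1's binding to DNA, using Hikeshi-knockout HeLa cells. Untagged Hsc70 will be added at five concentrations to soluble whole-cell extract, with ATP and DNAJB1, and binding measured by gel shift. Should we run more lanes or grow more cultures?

**Best answer:** Before replicating, ask whether the added protein can meet its target. Anything stranded across a membrane looks inactive, however often you measure it.

That matters in intact knockouts, which lack Hsc70's nuclear import carrier. Extra Hsc70 stays mostly cytoplasmic, away from HSF1, and even raises the light from a firefly reporter, possibly by stabilising the luciferase.

But this requires a nuclear envelope, and your extract has none. Chaperone and HSF1 share one solution, and there is no reporter enzyme to affect. Go ahead with untagged Hsc70, and put your effort into cultures. Start with three independent extracts, run each full titration on one gel, and express binding relative to that extract's buffer-only lane.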